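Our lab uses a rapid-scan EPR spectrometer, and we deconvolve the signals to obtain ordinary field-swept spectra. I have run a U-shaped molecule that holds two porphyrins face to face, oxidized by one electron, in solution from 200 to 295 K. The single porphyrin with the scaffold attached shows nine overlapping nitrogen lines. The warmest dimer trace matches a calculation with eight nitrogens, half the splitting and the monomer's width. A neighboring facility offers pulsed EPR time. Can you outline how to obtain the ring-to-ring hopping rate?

Book the pulsed instrument for proton ENDOR. Your deconvolved spectra contain the same unresolved proton structure as conventional cw spectra, and hopping averages it, reducing its width by as much as √2. Finite hopping meanwhile adds broadening, roughly 1/T₂ = Δω²/(8k), where Δω is the angular frequency difference between sites and k is the rate. The two can offset each other, so your match does not show that protons are unimportant or that you are in the fast limit. Exchanging nitrogens alone risks bad fits or inflated rates.

Start by comparing the monomer and dimer near-infrared bands. Stacked rings may share the hole coherently, which EPR narrowing cannot rule out, and a hopping model would then be inappropriate.

If the hole is localized, fit the nitrogen couplings of your scaffold-bearing monomer. Collect frozen-solution ¹H ENDOR on both samples; Q-band Mims at 80 K is suitable. Agreement between them supports using the monomer's couplings for each ring.

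Test any DFT couplings against the ENDOR by simulation, because DFT may place excess spin on the scaffold. If needed, fit the ring's share of the spin while retaining the distribution within each fragment. Recompute tensors from distributed point dipoles, and supply contact terms separately, for instance by rescaling the DFT values.

Now add the largest isotropic proton couplings to the exchange calculation, with each nucleus coupled only when its ring carries the spin. Run this calculation at negligible exchange to refit the monomer's residual width at each temperature. This is essential, since the apparent width already contains those protons. Lock the new widths, fit k alone, and bracket it by the rates giving a 5% higher root-mean-square deviation.

For Eyring analysis, discard temperatures at which a comparably sized, fully delocalized dimer broadens from slow tumbling. Finally, repeat the fits without protons. The expected bias rests on theory and little experimental evidence, so measure it for your molecule.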